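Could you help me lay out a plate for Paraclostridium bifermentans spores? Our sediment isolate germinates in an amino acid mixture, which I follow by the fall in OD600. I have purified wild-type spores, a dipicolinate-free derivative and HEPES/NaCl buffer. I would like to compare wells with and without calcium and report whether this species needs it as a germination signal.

Make your baseline the amino acid mixture in untreated buffer, labeled "no added calcium," and compare it with millimolar CaCl2. Keep chelators and resin out of that comparison. In C. difficile, germination appears to need low-micromolar calcium, probably as a cofactor, far below signaling levels. If your species is similar, stripping calcium would make an optional signal look essential.

Use the dipicolinate-free derivative, since wild-type spores supply calcium to their neighbors. Include germinant-free wells to measure settling, and check small OD losses by phase contrast.

Test depletion on a second plate. Titrate EGTA from 0 to 50 µM, with close spacing at 2–10 µM. At the lowest dose that largely stops germination, run no addition, EGTA, equimolar CaCl2, and both.

Germination in the baseline means the signal is dispensable. Inhibition with at least partial rescue supports a trace requirement, provided that calcium alone does not stimulate. If it does, that dose cannot distinguish the roles.

These ranges come from one C. difficile background, so let your own titration set the dose. EGTA also binds other metals, which keeps any cofactor assignment tentative.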